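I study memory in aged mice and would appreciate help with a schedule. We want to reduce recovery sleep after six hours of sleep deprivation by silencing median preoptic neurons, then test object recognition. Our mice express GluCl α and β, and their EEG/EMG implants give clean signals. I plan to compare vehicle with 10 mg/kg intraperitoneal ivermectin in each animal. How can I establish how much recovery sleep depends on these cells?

Settle the dose before scheduling memory tests. Ivermectin alone at 10 mg/kg can keep mice awake at the expense of NREM and REM sleep. Your comparison could therefore deliver exactly the result you hope for even if these cells contribute nothing.

1. Make an age-matched control group with the same surgery and only the β subunit. These mice lack a working channel and will reveal what the drug does.
2. Collect a 24-hour baseline from them, followed by at least 48 hours after each candidate dose. Begin with 5 mg/kg, which can silence neurons while sparing control sleep, whereas 2.5 mg/kg may be ineffective. Discard doses that alter any state, and make sure the confidence intervals rule out a change comparable to your target effect.
3. On the second day after dosing, check that activity falls in two-subunit mice, using c-Fos with a cell-type marker or electrophysiology.
4. Inject both groups with vehicle first and ivermectin afterward, matching circadian time. Follow each injection for four days, scoring every light and dark phase separately. An effect may emerge only from day two, or in one phase, so use this time course to schedule deprivation.
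5. Compute the silencing effect as (ivermectin − vehicle) in αβ mice minus (ivermectin − vehicle) in β-only mice. Test the group × treatment interaction.
6. Repeat that comparison under sleep deprivation. This matters especially for your question, because a dose that leaves ordinary sleep intact might still change the rebound. Put the controls through the memory task too.

Support for these doses is slim and applies to propylene glycol as the vehicle. Your strain, formulation and cell type need their own validation, and there is no standard correction you can subtract in place of controls.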